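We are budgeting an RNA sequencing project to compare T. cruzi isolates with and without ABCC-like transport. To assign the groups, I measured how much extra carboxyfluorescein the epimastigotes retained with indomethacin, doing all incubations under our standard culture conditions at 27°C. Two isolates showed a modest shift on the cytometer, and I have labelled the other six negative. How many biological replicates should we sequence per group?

Secure the group labels before choosing replicate numbers. Assaying at growth temperature can hide inhibitor-sensitive transport, so your negatives may include active exporters.

Retest every isolate at 37°C alongside 27°C, using 600 µM indomethacin, 7.5 mM probenecid or vehicle through half an hour of loading and half an hour of efflux. Divide treated median fluorescence by the same-temperature control's, checking viability and initial loading too. Evidence across strains is thin, so let each isolate's paired results show whether warming helps. If all eight respond, your proposed comparison has no negative group and needs redesigning.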